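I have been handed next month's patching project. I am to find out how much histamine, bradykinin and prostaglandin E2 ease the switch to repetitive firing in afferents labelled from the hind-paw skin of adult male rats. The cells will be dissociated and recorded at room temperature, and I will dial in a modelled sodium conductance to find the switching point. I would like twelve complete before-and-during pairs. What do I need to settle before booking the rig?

My instinct is to go for little cells, since so many are nociceptors. But their switching threshold drops by only a third or less with this mixture, and I could miss that. Medium–large cells lose something like half to two-thirds of theirs. Perhaps small cells just have less distance to travel, though nobody has tested that explanation.

Nothing in my brief singles out C fibres, so I want transient spikers over 30 µm. Around 40% won't fire repetitively with any conductance they tolerate, so twelve pairs means at least twenty cells.

I'll start at −65 mV, bracket rheobase to 50 pA with 0.5 s pulses, then turn up the NaV1.3-like conductance until a 2 s rheobase pulse gives at least four spikes. That conductance over capacitance is my threshold. With 10 µM of each mediator present, I must reset the voltage and redo rheobase before measuring again.

Some thresholds may hit zero. I'll keep those cells and subtract exposed from baseline values throughout. I'll book time for twenty or more large cells and report them as putative A-fibre neurons.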